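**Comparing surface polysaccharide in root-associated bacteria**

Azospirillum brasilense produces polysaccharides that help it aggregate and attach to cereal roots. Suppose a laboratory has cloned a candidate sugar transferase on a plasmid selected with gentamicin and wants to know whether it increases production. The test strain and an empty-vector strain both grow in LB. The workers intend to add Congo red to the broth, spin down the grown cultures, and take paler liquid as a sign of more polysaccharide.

The most important decision is to omit gentamicin from the assay cultures and all their controls. Continuous selection seems prudent, but gentamicin can precipitate Congo red, probably by pairing with the oppositely charged dye. The centrifuge removes precipitated and bound dye alike. Adding antibiotic to the cell-free control is an unreliable remedy, because cells may alter precipitation and less soluble dye is left to reveal differences.

1. Test each planned additive by incubating and centrifuging cell-free dye medium with and without it. A red pellet or reduced supernatant absorbance signals interference.
2. Grow the starter cultures with gentamicin. Pellet them and resuspend in antibiotic-free LB.
3. Inoculate both strains at OD600 0.05 into LB containing 40 µg/mL Congo red and any necessary inducer.
4. Prepare a dye-free culture of each strain and a tube of cell-free dye medium, likewise without gentamicin.
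5. Incubate all tubes together without shaking.
6. Break up pellicles and clumps. Plate dilutions with and without gentamicin, and divide the selective count by the nonselective count to estimate plasmid retention.
7. Centrifuge the tubes at 14,000 × g for five minutes. Read the supernatants at 490 nm against plain LB.
8. Calculate percent bound as 100 × [1 − (S − B)/C], where S, B, and C are the absorbances of the sample, dye-free culture, and cell-free dye medium. Normalize to biomass when growth differs.

Plasmid loss tends to make a cloned gene look less effective. If it is substantial or unequal, shorten the incubation, integrate the construct, or change to a marker whose antibiotic passes step 1.

The precipitation has been observed in liquid LB but has not been quantified. Other aminoglycosides and polycations may act similarly and should be tested. The observation is no reason to abandon all antibiotics, and it does not establish how Congo red agar behaves.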